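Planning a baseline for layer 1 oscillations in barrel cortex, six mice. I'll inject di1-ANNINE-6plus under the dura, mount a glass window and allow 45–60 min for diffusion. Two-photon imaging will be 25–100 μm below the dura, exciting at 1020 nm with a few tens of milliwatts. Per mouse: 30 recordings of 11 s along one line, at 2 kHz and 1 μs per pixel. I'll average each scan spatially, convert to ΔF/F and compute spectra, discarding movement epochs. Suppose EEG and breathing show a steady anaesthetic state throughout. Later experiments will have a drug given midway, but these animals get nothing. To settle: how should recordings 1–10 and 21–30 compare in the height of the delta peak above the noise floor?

If this baseline misled you despite steady EEG and breathing, the likeliest culprit would be a loss of photons. Bleaching could leave the delta amplitude in ΔF/F intact while raising the shot-noise floor, which might later pass for a drug effect. Halving the brightness would roughly halve the peak-to-floor power ratio.

That much loss is unlikely here, even with 330 seconds on one line. ANNINE dyes are photostable, and 1020 nm excites at the red edge of their absorption, where voltage sensitivity is high and few molecules are excited per pass. With tens of milliwatts and microsecond dwell times, bleaching and photodamage should be slight. A few percent of dimming would shift the ratio by only a few percent, less than delta's natural fluctuation.

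Continued dye redistribution would also escape your monitors. However, the dye binds membranes and has had 45–60 minutes to spread, so I would expect little further change over a compact recording series.

Recordings 1–10 and 21–30 should show about the same delta peak height above the noise floor, with no consistent decline across mice. The raw mean fluorescence in your existing scans will confirm optical stability, and this should be a suitable baseline for drug sessions with matching timing.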